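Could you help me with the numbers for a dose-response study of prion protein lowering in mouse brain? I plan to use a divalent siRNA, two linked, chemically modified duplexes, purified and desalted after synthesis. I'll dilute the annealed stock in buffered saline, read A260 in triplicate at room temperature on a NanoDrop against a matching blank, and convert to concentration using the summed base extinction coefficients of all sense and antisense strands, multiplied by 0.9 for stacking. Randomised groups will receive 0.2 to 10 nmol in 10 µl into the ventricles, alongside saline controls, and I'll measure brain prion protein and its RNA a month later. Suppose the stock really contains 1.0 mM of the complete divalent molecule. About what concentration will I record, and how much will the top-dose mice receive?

On the face of it, you would record 1.0 mM and deliver 10 nmol in 10 µl, since you have counted all four strands and allowed for stacking.

However, the factor of 0.9 covers only the stacking in single strands. In saline at room temperature your material is double-stranded, which lowers A260 by roughly another 15–25%, depending on sequence and chemistry. Your extinction coefficient is therefore too high, and neither the blank nor the triplicates will reveal it. Every dose will be off by the same factor, so the curve keeps its shape, but the siRNA will look more potent than it is.

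To correct this, digest an aliquot completely with nucleases that tolerate your modifications and use the summed nucleotide coefficients without the 0.9. Alternatively, read a fully melted aliquot to estimate the duplex correction.

As planned, expect to record about 0.8 mM. If you then concentrate the stock to an apparent 1.0 mM, the top-dose mice will receive roughly 12–13 nmol, about a quarter more than intended.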